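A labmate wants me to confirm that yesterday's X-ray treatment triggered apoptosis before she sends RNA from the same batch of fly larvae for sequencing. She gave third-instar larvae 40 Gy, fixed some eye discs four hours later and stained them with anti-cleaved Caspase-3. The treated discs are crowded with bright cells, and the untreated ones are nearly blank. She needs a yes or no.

I would normally just read the Caspase-3 stain, whose weakness is that it can miss baseline death in normal discs. Describing that baseline would mean checking anti-cleaved Dcp-1 in our own controls, since it reveals more in some hands but not others. But these larvae received 40 Gy, and she is asking only about induced death, which Caspase-3 detects well. I will compare treated and untreated discs at matching settings, record the obvious increase and tell her that the treatment worked. No further staining is needed.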